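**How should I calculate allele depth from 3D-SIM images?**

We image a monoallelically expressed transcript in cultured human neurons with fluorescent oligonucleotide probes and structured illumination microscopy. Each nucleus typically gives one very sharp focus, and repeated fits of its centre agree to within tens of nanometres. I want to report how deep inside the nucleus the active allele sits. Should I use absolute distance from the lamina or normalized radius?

Either measure currently describes the RNA focus alone. Super-resolution tells you precisely where RNA has collected, but that place could be micrometres from the gene. The evidence for such displacement is limited to a particular transcript and tissue, so find out directly whether yours behaves that way.

Run sequential RNA–DNA FISH on your neurons. Since denaturation can strip your oligos, use biotinylated probes on undenatured, 3D-preserved cells and deposit tyramide. Then permeabilize briefly, denature and probe the locus in a second colour. Include an RNase control and, ideally, a transcript known to remain at its gene.

Confocal stacks will do. In nuclei with two visible alleles, take the centre-to-centre distance from the RNA to the closer allele, √(Δx² + Δy² + Δz²). Base the cutoff on those images: three 0.3 µm z-steps suggest roughly 1 µm. Confirm that the control transcript passes, and report the distances and the fraction passing, treating nuclei with several foci separately.

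Consistent proximity lets you pick the active allele by its RNA and measure both kinds of depth from its DNA. Frequent separation means this transcript cannot tag the allele on any microscope.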